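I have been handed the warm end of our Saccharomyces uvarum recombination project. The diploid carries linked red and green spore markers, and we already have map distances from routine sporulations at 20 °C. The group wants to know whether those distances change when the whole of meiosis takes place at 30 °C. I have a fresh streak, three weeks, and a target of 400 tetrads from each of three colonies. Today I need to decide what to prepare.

Most people would start with flasks of acetate on a shaker. But 30 °C is hot for this species, and liquid could leave me with almost no asci where agar would give plenty. A short heat pulse would not tell us about a whole meiosis, so I will try plates first.

I need medium containing 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar. Each colony gets a night in 5 mL YPD at 25 °C, a gentle spin, and 450 µL sterile water. I will spread 150 µL per plate and wait ten days. I must also redo 20 °C on plates, so that only temperature differs.

The evidence for this advantage covers few strains, so I will run warm flasks alongside and choose by tetrad yield. That means counting 200 cells twice and separating complete tetrads from smaller asci. If a fifth of the cells were tetrads, I would screen 400 / 0.2 = 2,000 cells per colony. Before calling crossovers, I will confirm that each colour segregates 2:2.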